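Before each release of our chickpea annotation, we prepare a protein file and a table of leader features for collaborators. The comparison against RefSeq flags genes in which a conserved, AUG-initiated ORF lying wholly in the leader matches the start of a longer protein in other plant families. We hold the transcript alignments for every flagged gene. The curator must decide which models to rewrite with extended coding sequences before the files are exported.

1. Measure the share of fused transcripts before rewriting any model. Among homologs matching both ORFs, with the main protein encoded by the largest ORF, divide the number whose upstream match lies inside that ORF, in any frame, by the total. Real regulators can reach roughly 25% across distant plants, so merging on taxonomic spread alone can erase them.

2. Require ten or more transcripts, because a single record can swing a smaller count.

3. Score known plant regulators alongside the flagged genes. They should fall below 0.3, but the cutoff is empirical and database contents change. Adjust it if it loses them.

4. Send genes at or above the cutoff for structural review. Extend a model only with chickpea transcript support, since the ratio is merely a filter.

5. Preserve the separate upstream ORF below the cutoff, adding any supported fused isoform alongside it. Both forms may be real.

6. Label widespread minority fusions, especially those just under 0.3, as ambiguous and suitable for reporter testing. Regulators and protein fragments can score alike there, and collaborators need to see that uncertainty.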